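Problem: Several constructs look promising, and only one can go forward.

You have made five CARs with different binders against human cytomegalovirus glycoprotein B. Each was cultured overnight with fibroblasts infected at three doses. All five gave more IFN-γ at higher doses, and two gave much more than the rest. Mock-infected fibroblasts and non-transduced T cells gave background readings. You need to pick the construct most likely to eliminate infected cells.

Before ranking anything, test every construct on purified virions without fibroblasts. Glycoprotein B is also on virus particles, which become more plentiful with dose and can trigger a CAR directly. Your top producer may simply respond best to particles, and your negative controls would look the same.

Give 50,000 T cells either no virus or 0.5–8 infectious units per cell, and measure IFN-γ at 24 hours. Include irrelevant-CAR and non-transduced cells, with anti-CD3/CD28 as the positive control. A response confined to specific CARs indicates virion recognition. Check all five, since one binder may not predict another.

Next, measure virus in the infected-culture supernatants by qPCR, and compare cocultures with virion-only wells at matched genome counts. Similar cytokine levels mean particles could explain the signal. Do not rank by subtraction, because the stimuli may not be additive.

Choose the lead by its lysis of infected fibroblasts beyond non-transduced controls, on a day when unpermeabilised targets stain for glycoprotein B. Reduced viral load is no substitute, since cytokines can lower it without killing.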